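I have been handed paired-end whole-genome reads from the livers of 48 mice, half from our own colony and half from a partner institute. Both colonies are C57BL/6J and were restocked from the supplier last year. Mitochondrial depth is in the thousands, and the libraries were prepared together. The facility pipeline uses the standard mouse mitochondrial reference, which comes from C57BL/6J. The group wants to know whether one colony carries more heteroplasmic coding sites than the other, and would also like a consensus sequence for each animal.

Most people would map everything to the standard reference, count the mixed sites and compare the colonies. Is there anything here to stop me?

That approach goes wrong when a species has deeply divergent maternal lineages and some samples belong to a different one from the reference. Those samples can show inflated heteroplasmy despite high depth, strict mapping quality and a 15% threshold. They have to be remapped to a reference from their own lineage before any counting or filtering.

But both colonies are C57BL/6J, and so is the reference. A year of separate breeding cannot create a deep maternal split. Every mouse already has a matched reference, so one mapping will do. My plan is as follows.

1. I will align all samples to the standard reference with BWA-MEM, using identical settings.
2. I will remove duplicates and keep properly paired primary alignments with mapping quality above 30.
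3. I will require base quality of at least 20 and depth of at least five, marking positions below that depth as missing. A site counts as mixed when its minor allele fraction reaches 0.15.
4. I will count mixed and missing coding positions for each mouse and build its consensus.
5. For consensus quality control, I will exclude mice for which either count exceeds the upper quartile plus 1.5 times the interquartile range, calculated from these data.
6. I will compare mixed-site counts between colonies with a rank-sum test. Since heteroplasmy is the outcome, I will report the comparison both before and after exclusion.

Nuclear copies of mitochondrial DNA and contamination can still produce mixed calls, so I will inspect extreme animals and mention that limit in the report. If the colonies differ, though, distance from the reference will not be the reason. I am going ahead with the standard reference.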